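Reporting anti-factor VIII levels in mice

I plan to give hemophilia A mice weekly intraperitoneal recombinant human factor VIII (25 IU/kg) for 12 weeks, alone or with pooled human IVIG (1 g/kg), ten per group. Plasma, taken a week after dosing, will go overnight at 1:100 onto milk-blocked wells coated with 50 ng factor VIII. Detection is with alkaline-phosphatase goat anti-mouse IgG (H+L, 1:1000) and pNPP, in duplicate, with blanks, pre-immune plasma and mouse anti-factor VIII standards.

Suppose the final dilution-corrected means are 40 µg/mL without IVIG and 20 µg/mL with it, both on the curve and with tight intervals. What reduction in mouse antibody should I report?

Let's follow the mouse antibody from the circulation. IVIG can compete for FcRn and shorten its lifetime, but that would be a real fall in concentration. After a week the injected factor VIII has cleared, so little antibody is hidden in complexes. At 1:100, we put 400 or 200 ng/mL into the wells.

Human IgG comes along too, at very roughly 50 µg/mL after dilution. Could it mask the antigen or tie up mouse antibody? To explain our result it would have to block half the binding. Its factor VIII-reactive and anti-idiotypic fractions are tiny and mostly weak binders, so that is unlikely against an immunised mouse's polyclonal response.

Next we wash, leaving a little human IgG on the factor VIII or milk, where an unadsorbed H+L conjugate could detect it. If roughly 0.1% binds and registers at a tenth of the efficiency, we add 5 ng/mL to 200. That would only slightly understate the reduction. Plasma from an IVIG-only mouse would confirm the size.

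We should report about a 50% reduction in circulating anti-factor VIII IgG, from 40 to 20 µg/mL in standard equivalents, with its interval. This alone doesn't distinguish reduced production from faster clearance.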